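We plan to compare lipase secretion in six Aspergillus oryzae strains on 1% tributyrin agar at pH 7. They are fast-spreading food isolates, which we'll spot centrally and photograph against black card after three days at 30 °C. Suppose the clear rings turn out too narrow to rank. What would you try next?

Consider first that the ring's inner boundary keeps moving outward. Whenever a producer advances over the ground it has altered, the exposed strip understates its work. Your colonies could be sitting on most of their clearing, making the fastest strains look poorest. Earlier photographs may just catch them before much enzyme is out.

I would try arresting growth while digestion continues. For this fungus's proteases on milk agar, three days at 30 °C and then seven at 4 °C stops the colony and lets the halo emerge. Whether its lipases clear enough tributyrin in the cold needs testing.

Mark the edges on day three, refrigerate the plates in bags, and photograph them through the week. Look for stationary colonies, a widening ring around a known lipase producer, and uninoculated agar that stays turbid. If you get all three, use one fixed cold hold for all six strains before measuring.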